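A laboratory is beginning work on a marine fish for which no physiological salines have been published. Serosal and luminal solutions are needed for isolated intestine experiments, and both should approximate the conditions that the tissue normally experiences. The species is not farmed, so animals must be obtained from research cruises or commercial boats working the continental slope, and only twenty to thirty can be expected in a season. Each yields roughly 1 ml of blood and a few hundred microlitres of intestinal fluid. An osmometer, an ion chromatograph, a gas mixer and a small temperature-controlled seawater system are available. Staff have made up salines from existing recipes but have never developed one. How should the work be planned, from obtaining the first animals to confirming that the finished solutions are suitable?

The best approach is to measure plasma and intestinal fluid from eight to ten fish that have recovered from capture, adjust an established marine teleost recipe to match, and reserve the rest for testing. Recovery matters because capture raises plasma osmolality, and even a brief ascent probably forces seawater into the gut, with or without a swim bladder. A luminal saline copied from deck samples could therefore have too much NaCl, too little magnesium and too high an osmolality.

Obtain animals from traps, longlines or short tows, recording bottom temperature and salinity. Hold them at that temperature for about two weeks and fast them for at least four days before sampling. The minimum recovery time is uncertain, so stagger sampling and check that values level off. If they will not survive holding, sample the liveliest immediately, but treat these as post-capture values and stay close to the published recipes. Take blood into lithium heparin, collect fluid from the intestinal region to be studied, and spin both promptly.

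Measure osmolality on undiluted samples and major ions on dilutions, for which 50 to 100 microlitres is usually enough with a micro-osmometer. Each fish's gut and plasma osmolalities should nearly match. A large excess in the anterior gut, with high sodium and low magnesium, suggests seawater entry. Measure pH immediately, and bicarbonate by total CO2 analysis or titration, since routine chromatography will not supply it.

Design around the medians from recovered fish. A typical serosal starting point, in mM, is 150 NaCl, 3 KCl, 1 magnesium sulphate, 1.5 calcium chloride, 0.5 phosphate, 5 to 8 bicarbonate and 5 glucose, gassed with 0.3% CO2 in oxygen to about pH 7.8 at habitat temperature. Calcium should be below the plasma total, since some is protein bound. Luminal saline is typically low in sodium, rich in magnesium and sulphate, and free of glucose. Match osmolality with mannitol, add calcium last, and leave a trial batch gassing overnight. If it precipitates, reduce luminal bicarbonate or calcium. An elasmobranch would need a different base containing urea and TMAO.

Finally, compare the new solutions with the parent recipe on adjacent pieces of intestine from about six fish, alternating positions. Stable potential and resistance for three to four hours, with a clear response to luminal bumetanide under symmetrical conditions, indicate suitability. For gut sacs, look for steady water absorption. If tissue fails in both recipes, suspect capture damage or temperature before reformulating.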